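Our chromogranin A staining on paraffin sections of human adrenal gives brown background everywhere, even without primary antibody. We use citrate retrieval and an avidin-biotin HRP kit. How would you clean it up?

The likeliest cause is endogenous biotin, which is abundant in adrenal and unmasked by heat retrieval. I'd switch to a biotin-free HRP polymer kit.

1. After retrieval, quench peroxidase with 3% hydrogen peroxide for 10 minutes.
2. Block for 30 minutes with 5% normal serum from the secondary's host species, or the kit's own block.
3. Retitrate the primary, since polymer detection is often more sensitive.
4. Wash three times for five minutes in TBS with 0.05% Tween 20 between reagents, and never let sections dry.
5. Develop DAB under the microscope, usually for one to five minutes. The medulla should show strong granular staining and the cortex should be negative.

If you need to keep your kit, apply avidin and then biotin for 15 minutes each, rinsing after both, between retrieval and primary.

To confirm the source, run three retrieved sections without primary. Give the first DAB alone, the second avidin-biotin complex and DAB, and the third the full detection system. Colour in the first indicates residual peroxidase, colour appearing in the second indicates biotin, and colour only in the third means you need a more dilute or human-adsorbed secondary.

Brown granules visible without DAB, particularly in the zona reticularis, are probably lipofuscin. If they interfere, use an alkaline phosphatase polymer with a red chromogen.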